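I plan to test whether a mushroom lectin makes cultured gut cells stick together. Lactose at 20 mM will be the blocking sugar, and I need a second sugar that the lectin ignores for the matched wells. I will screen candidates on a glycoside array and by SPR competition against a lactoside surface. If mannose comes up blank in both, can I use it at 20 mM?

Put free mannose through isothermal titration calorimetry first. Your array can miss a sugar whose linker stops it fitting, and your competition assay can miss one that binds away from the lactose sites. Both happen with galactose in the lectin PHL, which binds it about as tightly as its main ligand, fucose. How often other lectins do this is unknown.

1. Prepare lectin and sugars in identical buffer.
2. At 25°C, make twenty 2 µL injections of 50 mM mannose into 50 µM lectin. Run lactose as the positive control.
3. Subtract the heats of injecting sugar into buffer, and fit the dissociation constant, Kd. Adjust concentrations to end severalfold above it.
4. If the trace is flat, extend it to cover your 20 mM dose and repeat at another temperature, since binding can give little heat.

The fraction of sites filled in your wells is 20/(Kd + 20), with Kd in mM. Even a Kd of 60 mM means a quarter are occupied. Keep mannose if both temperatures show nothing or occupancy is negligible, and otherwise test another sugar.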